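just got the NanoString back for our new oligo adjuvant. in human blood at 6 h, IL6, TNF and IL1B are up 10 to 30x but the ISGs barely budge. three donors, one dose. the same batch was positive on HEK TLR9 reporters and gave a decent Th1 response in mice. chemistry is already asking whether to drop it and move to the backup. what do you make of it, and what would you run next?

I wouldn't drop it on this result. Assuming this was whole blood, my best bet is an assay effect. In citrated blood at 6 h, even a CpG-C that induces interferon well in PBMCs can give mainly inflammatory genes with flat ISGs. That varies between labs and may not apply to your oligo, so check which anticoagulant was used and run the comparison below. The cause is unsettled, but plasma binding may limit delivery to pDCs, while a phosphorothioate backbone can activate complement and drive monocyte cytokines independently of TLR9. The backup could easily do the same thing.

The second possibility is that it behaves like a CpG-B, activating B cells well but inducing little interferon. That would fit the reporter, which usually measures NF-κB, and it can still make a good adjuvant, as CpG 1018 shows. Third, one dose at 6 h may have missed the response, since interferon dose curves are often bell-shaped. Endotoxin also needs excluding, because neither the reporter nor the mouse result rules it out, although I'd expect some ISG induction from it.

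I'd run whole blood and fresh PBMCs side by side from three or four donors, at 0.1, 0.3, 1, 3 and 10 µM, for 6 and 24 h. Add hirudin blood alongside your original tube type if you can, since heparin and chelators can distort oligo responses. Include the backup, a non-CpG version of your oligo, ODN 2006, ODN 2395 and R848. Measure IFN-α, IP-10 and IL-6 protein, plus B cell CD86 at 24 h. Meanwhile, run an endotoxin assay with spike recovery and confirm that the reporter expressed human TLR9, since sequence preferences differ in mice.

If interferon appears in PBMCs, and ODN 2395 also fails in blood while R848 works, blame the assay. B cell activation with little interferon in PBMCs, while 2395 works there, means a CpG-B profile, and the decision depends on whether your product needs interferon. If the non-CpG version gives the same inflammation, measure C3a and Bb after 30 minutes in blood and try blocking with compstatin, as that matters for safety too.

I'd ask chemistry for two weeks, and switch only if yours lacks CpG-dependent activity in human PBMCs while the benchmarks work, or the backup clearly gives more activity for less nonspecific inflammation.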